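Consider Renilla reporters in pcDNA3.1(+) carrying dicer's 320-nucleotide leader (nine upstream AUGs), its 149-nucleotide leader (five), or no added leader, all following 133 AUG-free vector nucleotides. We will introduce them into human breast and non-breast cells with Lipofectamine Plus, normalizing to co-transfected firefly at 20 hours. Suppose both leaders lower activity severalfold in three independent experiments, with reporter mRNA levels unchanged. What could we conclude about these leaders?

Ribosomal subunits scan from the cap until they meet a start codon, and they cross a few hundred nucleotides efficiently unless upstream AUGs, stable structure or bound proteins intervene. Our control lacks an insert, but it already has a 133-nucleotide leader, and extending that to roughly 280 or 450 nucleotides should not in itself cost severalfold in output. Firefly normalization accounts for transfection differences, and unchanged mRNA levels mean that less Renilla is made per transcript. We can therefore conclude that both dicer leaders repress translation of the reporter in the cells tested. Their upstream AUGs are the likely cause, and mutating them would test that mechanism.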